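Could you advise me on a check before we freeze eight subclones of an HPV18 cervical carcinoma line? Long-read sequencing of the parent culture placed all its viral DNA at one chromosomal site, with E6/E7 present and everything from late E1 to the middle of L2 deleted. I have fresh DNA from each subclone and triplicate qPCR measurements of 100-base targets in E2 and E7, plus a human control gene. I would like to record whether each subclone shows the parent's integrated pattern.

The parent's mapped deletion removes your entire E2 target, which makes your existing assay suitable. An E2 ratio misleads when an unknown break lies elsewhere in the genome and leaves the target amplifiable. That is why uncharacterized specimens need long amplicons across E1 through L1. Your subclones descend from a line with one known structure and no episomes, so you already know where to look.

Convert E2 and E7 to copy numbers using their own standard curves, and divide E2 by E7. Confirm that the human gene amplifies, that no-template wells are blank, and that a control containing HPV18 E2 gives a good signal, since a failed E2 reaction would imitate the expected result.

Each subclone should have clear E7 and essentially no E2, giving a ratio well below 0.1. Record these as consistent with the parental integrant and freeze them. If E2 appears, extract fresh DNA and check for contamination or a culture mix-up, because a subclone cannot regain a sequence its parent lacked.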